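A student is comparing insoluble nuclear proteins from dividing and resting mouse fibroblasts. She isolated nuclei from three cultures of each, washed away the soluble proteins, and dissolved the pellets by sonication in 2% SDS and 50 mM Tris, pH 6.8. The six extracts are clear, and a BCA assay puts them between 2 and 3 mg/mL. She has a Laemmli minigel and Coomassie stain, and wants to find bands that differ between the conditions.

Question 1. How should she match the protein loads, which matters most for this comparison?

She should dilute every extract to 2 mg/mL with the same SDS and Tris solution. For a volume V at a protein concentration of P mg/mL, that means adding V(P/2 − 1). Loading equal volumes of the original extracts would darken all the bands from the more concentrated ones and could be mistaken for a biological difference.

Question 2. Does dissolving such a stubborn fraction mean that her gel needs special handling?

It does not, because that depends on the solvent. Nuclear pellets are often dissolved in guanidinium chloride, which precipitates dodecyl sulfate and interferes with stacking. Such extracts can still be run without cleanup by equalizing them at about 3 M, running at 80 V until precipitate forms and dye enters the stacking gel, and then switching off to flush the wells and replace the running buffer. Her pellets went into SDS and Tris, which are already ingredients of Laemmli sample buffer. With no guanidinium present, there is no such deposit or excess salt to remove, and pausing would gain her nothing.

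Question 3. What should she do from here, and how should she read the gel?

She follows the ordinary procedure. She mixes 20 µL of each adjusted extract with 5 µL of reducing 5× Laemmli buffer, heats at 95 °C for five minutes, and spins briefly. She loads 12.5 µL, or 20 µg, per lane beside a size marker. She runs at her usual voltage without interruption until the dye nears the bottom, then stains and destains. After confirming that the lanes are straight and similarly loaded, she looks for differences that recur across the replicate cultures. Those bands are reasonable candidates for identification.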